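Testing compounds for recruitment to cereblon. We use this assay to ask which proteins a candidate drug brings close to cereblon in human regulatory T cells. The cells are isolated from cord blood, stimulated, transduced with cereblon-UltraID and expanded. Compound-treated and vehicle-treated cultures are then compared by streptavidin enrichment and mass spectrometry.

Signal arises as UltraID attaches biotin to nearby proteins. In expanded primary T cells, 50 µM for 10 minutes may deposit undetectably little, making active compounds look inactive.

1. Retain standard biotin-containing medium, as deprivation risks inflammatory responses.
2. Supply 500 µM aqueous biotin for 16 hours so that label accumulates. Use about 2 hours to follow recruitment over time.
3. Before testing compounds, confirm healthy cells and signal above unsupplemented cultures, comparing 50 and 500 µM at both durations. These starting values are unvalidated for this material.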